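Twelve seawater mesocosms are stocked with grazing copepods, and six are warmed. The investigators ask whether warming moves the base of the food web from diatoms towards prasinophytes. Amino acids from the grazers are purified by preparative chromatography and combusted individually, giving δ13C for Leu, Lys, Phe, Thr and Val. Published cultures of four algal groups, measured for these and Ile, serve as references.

**1. Why might classification on the shared amino acids miss a warming effect?**

Without Ile, diatoms and prasinophytes are expected to overlap, so grazers could change source without reliably changing label. More tanks would not help, because the ambiguity lies in the references. Omitting Lys instead should leave all four groups separable.

**2. How can the investigators find out whether this applies?**

They should fit discriminant models to the cultures using six amino acids and then their five. For each fit, they subtract every sample's panel mean and remove one redundant column. They then compare cross-validated mistakes between diatoms and prasinophytes. The check matters because the expectation derives from a single library.

**3. What should they do if the two groups merge?**

They should measure grazer Ile, recentre everything over six amino acids, and classify again, checking that the grazers lie near the sources they are said to resemble. Otherwise, they can compare individual centred amino acids between treatments, with tanks as replicates. Pooling the two algae is honest but leaves their hypothesis untested.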